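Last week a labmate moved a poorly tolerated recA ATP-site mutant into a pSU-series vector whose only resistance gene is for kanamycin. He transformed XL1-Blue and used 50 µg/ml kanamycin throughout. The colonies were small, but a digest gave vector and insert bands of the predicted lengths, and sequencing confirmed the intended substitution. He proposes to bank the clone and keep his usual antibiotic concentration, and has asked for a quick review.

His proposal is fine. Related vectors carrying the Tn9 cat gene can cause trouble with inserts like this, because routine chloramphenicol doses can select host IS10 just upstream of cat, enlarging the backbone by 1.3 kb. Those constructs are better started at about 10 µg/ml chloramphenicol. His plasmid has no cat gene and was never under chloramphenicol selection, and both fragments are the right size. That advice gives no reason to reduce kanamycin. He should freeze an early culture, continue at 50 µg/ml and digest later preparations as usual.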